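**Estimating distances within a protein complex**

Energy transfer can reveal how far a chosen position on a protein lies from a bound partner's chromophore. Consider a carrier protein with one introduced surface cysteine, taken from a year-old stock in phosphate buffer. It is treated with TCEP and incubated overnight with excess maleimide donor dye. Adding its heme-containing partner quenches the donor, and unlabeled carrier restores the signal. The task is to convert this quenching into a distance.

A distance is meaningful only when the donor's location is known. Stored cysteine variants can form disulfide dimers that withstand TCEP, while overnight labeling modifies lysines. Such probes can still show reversible quenching.

Before calculating, reduce fresh material with about 10 mM DTT for 30 minutes and confirm conversion to monomer on a nonreducing gel. TCEP failure is not universal, so let the gel choose the reductant. Desalt thoroughly and label at once with fivefold dye for two hours. Remeasure quenching after peptide mapping places the dye exclusively on cysteine.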